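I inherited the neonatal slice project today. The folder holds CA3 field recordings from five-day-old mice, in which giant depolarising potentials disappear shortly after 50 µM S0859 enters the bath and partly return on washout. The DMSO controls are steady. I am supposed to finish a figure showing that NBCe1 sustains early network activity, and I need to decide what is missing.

These events rely on depolarising GABA, so losing GABA-A responses could silence them. S0859 can cause that loss within minutes at this dose, leaving glutamate currents intact. Washout doesn't help me, since either action might reverse.

The block has thin support, all from culture, so I must look for it in slices of this age. I'll apply 30 µM isoguvacine focally in tetrodotoxin before, during and after the same exposure. With defined chloride and strong pH buffering in the whole-cell pipette, I can step through voltages and fit I = g(V − E_GABA). A changed anion gradient should mainly move E_GABA, whereas blocked receptors will lower g. I'll compare 1 − g_drug/g_baseline with the rundown in DMSO.

If g drops, I'll match that drop with gabazine and see whether the events vanish too. I also need to ask about NBCe1 knockdown, because the claim requires reproducing the silencing with GABA-A conductance preserved. For now, my legend will say that S0859 suppressed the events and that receptor and transporter inhibition remain unresolved.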